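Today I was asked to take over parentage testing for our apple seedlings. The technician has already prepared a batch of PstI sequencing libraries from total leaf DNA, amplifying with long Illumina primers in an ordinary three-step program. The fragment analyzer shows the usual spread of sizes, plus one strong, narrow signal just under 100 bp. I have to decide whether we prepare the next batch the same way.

I cannot assume dimer. In common bean, a similar product probably reflects primers partially matching mitochondrial DNA, though that may not hold for apple. I will run water, lambda, nuclear, chloroplast, mitochondrial and total DNA through our preparation. If only the last two produce it, I will dissolve organelle membranes with buffered 0.5% Triton X-100, collect nuclei at 200 g for 10 minutes and extract those. I will also combine annealing and extension at 72°C, primers permitting, to destabilize weak matches. I will judge the outcome before size selection hides it.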